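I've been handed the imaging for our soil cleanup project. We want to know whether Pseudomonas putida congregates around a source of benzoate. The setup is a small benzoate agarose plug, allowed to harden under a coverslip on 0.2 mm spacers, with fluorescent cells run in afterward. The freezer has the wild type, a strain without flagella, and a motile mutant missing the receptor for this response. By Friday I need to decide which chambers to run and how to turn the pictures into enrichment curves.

The choice that matters most is what I divide by. The strain without flagella sounds like a flat reference, but I should expect almost none of it next to the plug, then a rise to a plateau. Dividing by that would give huge enrichment even if benzoate did nothing.

The suspension probably never displaces the liquid clinging to the gel, however well I mix it. With t = w²/(2D), a hypothetical 50 µm layer takes a non-swimmer at 0.2 µm²/s about 6,000 seconds. A swimmer, at a few hundred µm²/s, is across in seconds.

So first I'll set up two baselines that swim: wild type with buffer plugs, and the receptor mutant with benzoate plugs. Both should stay roughly flat, and the mutant covers benzoate consumption too.

Second, I'll take a brightfield picture to fix zero at the gel itself. The place where cells start could mislead me.

Third, I'll image everything 20 minutes after filling, using four separate plugs per condition and two opposite sides of each.

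Fourth, I'll measure density in 10 µm strips following the edge, narrow enough to reveal a gap, and scale each curve to its far plateau.

Fifth, I'll read my gap width from where the non-swimmer curve reaches one half.

Sixth, I'll divide the scaled wild-type benzoate curve by each swimming baseline. Nearly empty strips stay out of fluorescence ratios, since they only give background, and absent non-swimmers can't tell me anything about physiology there.

The evidence is thin: E. coli, one chamber design, and an untested mechanism. I'll check it with non-swimmers and inert cell-sized beads around a buffer plug. Both should show a gap straight away, and swimmers should enter it. If swimmers stay out too, I'll suspect a gel skirt or my edge placement. If it widens, I'll look for flow.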